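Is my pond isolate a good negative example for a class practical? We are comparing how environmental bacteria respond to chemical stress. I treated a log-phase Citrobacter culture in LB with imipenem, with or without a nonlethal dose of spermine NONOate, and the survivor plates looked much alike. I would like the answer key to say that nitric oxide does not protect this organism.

Repeat the assay at unchanged doses in minimal salts plus 0.4% glucose before writing that. Enteric bacteria in LB can apparently keep enough proton motive force under nitric oxide for imipenem to work.

In each medium, confirm killing by imipenem alone and include nonlethal CCCP, starting near 50 µM, as your protection control. Check depolarization at 15 minutes with 1 µM DiSC3(5), using untreated and depolarized standards. A larger fluorescence shift and stronger protection in glucose indicate medium-dependent tolerance. The limited evidence comes from E. coli and Salmonella, so let this comparison decide for Citrobacter.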